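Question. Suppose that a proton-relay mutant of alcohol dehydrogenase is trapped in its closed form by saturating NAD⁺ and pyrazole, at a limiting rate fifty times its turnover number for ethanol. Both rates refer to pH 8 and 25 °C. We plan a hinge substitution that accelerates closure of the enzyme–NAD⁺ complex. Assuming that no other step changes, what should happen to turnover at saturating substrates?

Model answer. Closure is being judged through a later reaction that the mutation may itself impair, which can exaggerate a defect. Similarly, a nuclear import inhibitor can look too effective because total tagged protein falls, possibly through reduced expression. In a relay mutant, first-order deprotonation after pyrazole binds can limit the rate however much trap is present. An actual closure constant would therefore call for protein fluorescence with a fast trap, checked against chemically different ones.

This question, however, needs only a lower bound. Slow trapping can make closure appear slower, but never faster. The whole sequence, closure included, already outruns turnover fiftyfold, so closing occupies at most about 2% of each catalytic cycle. Any hidden delay in trapping strengthens that conclusion. The pyrazole measurement is sufficient, and turnover should remain essentially unchanged.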